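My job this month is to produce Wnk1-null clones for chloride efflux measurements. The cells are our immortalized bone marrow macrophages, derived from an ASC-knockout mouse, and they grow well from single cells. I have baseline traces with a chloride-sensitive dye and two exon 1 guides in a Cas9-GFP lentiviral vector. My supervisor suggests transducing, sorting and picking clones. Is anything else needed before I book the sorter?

Wnk1 nulls can be hard to recover when immortalized macrophages have a complete NLRP3 inflammasome. Losing the kinase worsens chloride and potassium loss, which promotes activation and probably kills the edited cells by pyroptosis before they form colonies. Our line came from an ASC-knockout animal, however. Without that adaptor, NLRP3 cannot recruit caspase-1, so this route to death is already closed. The readout is chloride, which doesn't depend on restoring it. Ordinary editing and cloning is the right plan.

I'll transduce, sort GFP-positive cells into single wells and expand about three dozen clones. At a rough planning rate of one in five, that should give several nulls, although the actual yield will depend on my guides. Each candidate gets sequenced and blotted, using a gradient gel and a cold overnight transfer for such a big protein. Clones given a non-targeting guide will go through the same handling as controls. I can book the sorter today.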